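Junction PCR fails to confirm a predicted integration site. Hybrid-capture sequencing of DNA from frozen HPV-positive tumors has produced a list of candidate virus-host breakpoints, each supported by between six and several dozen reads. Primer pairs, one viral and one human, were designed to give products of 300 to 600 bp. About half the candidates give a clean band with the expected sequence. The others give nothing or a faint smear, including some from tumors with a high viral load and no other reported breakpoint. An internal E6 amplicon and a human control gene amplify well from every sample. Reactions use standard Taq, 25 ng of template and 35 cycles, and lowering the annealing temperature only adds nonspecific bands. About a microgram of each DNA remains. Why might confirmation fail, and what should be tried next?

My best bet is that many of the failed candidates are artifactual chimeras formed during library ligation or amplification. Abundant viral DNA generates more of these, so a tumor with a high viral load and one unconfirmed breakpoint may carry only episomes. The other main possibilities are a real junction with misplaced primers, because of an orientation error or nearby rearrangement, and a repetitive or GC-rich flank. Subclonal junctions are less likely to explain it, since 25 ng already represents about 4,000 cells.

Inspect the reads before using more DNA. After removing duplicates, a convincing junction has several independent fragments with different ends, split reads agreeing on the breakpoint, and a uniquely mapping human segment. Dozens of reads with identical ends may be one molecule. Be suspicious of identical junctions in different tumors, which suggest index hopping, contamination or mismapping. Support that is tiny relative to viral depth is also suspect, but don't reject a candidate on that alone, since an integrated head-to-tail viral array has just two host junctions however many copies it holds.

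For the survivors, assemble the junction from the reads and design two new primer pairs on that contig, giving 100 to 200 bp products and avoiding repeats. Use a hot-start polymerase, 50 ng of DNA and touchdown annealing from about 68 to 58°C, for 40 cycles in total. Add 1 M betaine for GC-rich flanks. If necessary, run 25 nested cycles on a 1:100 dilution. Include another HPV-positive tumor and water as negatives, and sequence every product.

Leftover library is useful for optimizing primers without spending tumor DNA. A junction that amplifies from the library but never from the original DNA is probably a library artifact.

For important unresolved cases, reserve about 500 ng for an independent capture library or linker-mediated PCR outward from the virus. Recovering the same breakpoint independently is strong confirmation. If frozen tissue remains, long reads can resolve complex sites, and RNA sequencing can reveal expressed fusions.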